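Watching touch-sensing Merkel cells at work means first labelling them. A genetic switch that does this selectively in mouse skin can, in the mouth, light up mostly other cells. These also react to pressure, producing convincing signals from the wrong source. A label's selectivity depends on where it is used.

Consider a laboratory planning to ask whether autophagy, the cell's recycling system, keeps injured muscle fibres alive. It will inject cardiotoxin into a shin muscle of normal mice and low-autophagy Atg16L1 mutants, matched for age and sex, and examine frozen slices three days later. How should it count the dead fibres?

The customary label is IgG, a blood antibody that enters through damaged membranes. But mutant muscle, like the mouth, is new territory, where unintended cells may qualify. Any living fibre admitting IgG would exaggerate autophagy's importance for survival.

In these mutants, fibres across most of a slice can take up IgG and displace the membrane-associated protein dystrophin inward, yet apparently recover, for unknown reasons. The laboratory should classify stained fibres as leaky, rather than dead, when they retain normal size and shape, have nuclei at their edges and lack surrounding immune cells. It should then check additional mice around day 6. Survivors should be full-sized and IgG-free, with nuclei still at the edge, whereas replacements would be small, with central nuclei.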